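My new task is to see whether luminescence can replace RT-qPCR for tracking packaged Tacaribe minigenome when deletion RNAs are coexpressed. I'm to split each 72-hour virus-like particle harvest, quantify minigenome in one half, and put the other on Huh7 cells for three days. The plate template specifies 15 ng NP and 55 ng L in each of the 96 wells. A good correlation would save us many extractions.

The template could spoil this comparison. Tacaribe deletion RNAs reduce the minigenome in supernatant, but targets with that much NP and L show little of the loss. I could get a flat plot and wrongly blame the PCR.

I need a parallel plate of untransfected cells as my main measurement. It will give much less light, so I'll test a deletion-free harvest neat, 1:3, 1:10 and 1:30. Its endpoint should mirror that series and comfortably clear two controls: medium from producers without L, and spare wells read directly after washing off the inoculum. If it's too faint, I can see whether area-matched producer helper amounts, titrated as low as practical, restore signal while still responding to dilution and a known inhibitor.

Even without helpers, light could reflect continued interference as well as the amount delivered, so I shouldn't label it a copy number.

I'll plot the two plates separately against RNA, and use the validated untransfected plate to decide whether luminescence is a good enough proxy.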